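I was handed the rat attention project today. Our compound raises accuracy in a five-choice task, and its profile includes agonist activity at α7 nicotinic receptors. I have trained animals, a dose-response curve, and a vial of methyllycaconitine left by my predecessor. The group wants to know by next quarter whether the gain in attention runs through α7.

The standard move is to inject methyllycaconitine (MLA) and dismiss α7 if nothing changes, but little MLA reaches the brain. Mouse occupancy at 10 mg/kg may be only around 15%. With simple competition, occupancy f raises the agonist requirement by 1/(1 − f), so I would get a mere 1.2-fold shift. A negative would settle nothing. Near 98%, which NS-6740 can reach in mice, I would get fiftyfold.

So measured occupancy has to pick my blocker. The MLA number rests on little evidence, and experience elsewhere is mixed, so I need rat values for both drugs. I'll treat about four extra animals per dose, matching the task's route and delay, and assay forebrain with an α7 radioligand. After subtracting nonspecific binding, I'll compute f = 1 − treated/vehicle and make sure it holds across incubation times.

Next I'll check the blocker against our compound's α7 currents and secondary targets. Finally, I'll set near-saturation against a small, consistently active compound dose, provided the blocker defeats an established α7 agonist and leaves baseline performance alone.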